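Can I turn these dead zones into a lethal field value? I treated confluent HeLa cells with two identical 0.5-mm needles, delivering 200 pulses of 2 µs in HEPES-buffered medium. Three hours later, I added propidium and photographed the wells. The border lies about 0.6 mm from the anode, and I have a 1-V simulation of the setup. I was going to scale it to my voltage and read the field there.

**Best answer:** Yes, go ahead. A wider cathode is needed when lethal pulses last about 100 µs or longer, because bubbles can coat a thin one and distort the field. Yours last 2 µs, so matching needles are suitable. Your three-hour stain also precedes any overnight lesion shrinkage.

Measure from the anode center to the border, perpendicular to the line joining the needles, and multiply the simulated field per volt there by your voltage. Results with this approach are mixed across labs, so confirm that a second voltage gives the same threshold.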